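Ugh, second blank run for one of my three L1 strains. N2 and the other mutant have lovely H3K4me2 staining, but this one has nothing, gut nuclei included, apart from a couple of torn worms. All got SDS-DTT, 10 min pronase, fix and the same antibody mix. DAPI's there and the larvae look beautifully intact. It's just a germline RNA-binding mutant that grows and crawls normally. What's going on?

The antibodies almost certainly aren't getting through that strain's cuticle. The torn worms show that the mark is there and your mix works, while the blank gut argues against a germline phenotype. DAPI is small enough to enter regardless, and "beautifully intact" probably means underdigested.

Since it's the same strain twice, my best bet is that it needs longer in pronase. Strains with no obvious cuticle defect can differ widely, some ready in about 7 minutes and others needing 15 to 30. The reason is unknown, so digest each tube to the same visible endpoint. Use two minutes of freshly thawed SDS-DTT, which makes the cuticle digestible, then fresh pronase, passing the larvae through a 25-gauge needle a few times a minute. Check a drop every few minutes. As soon as fragments and dust-like single cells start to increase, stop with cold L-15 containing serum, wash, fix and note the time. Run N2 alongside, stopping it at its own endpoint so it doesn't disintegrate.

The other possibility is that this tube goes in differently. Pellet size may change the digestion rate, leftover bacteria or extra wash buffer will weaken the treatment, and larvae that hatched earlier or have fed may respond differently. Match the hatch window and worm numbers, wash until the supernatant is clear, and remove the same amount of liquid from each tube. If that restores staining at 10 minutes, it was the prep.

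Include a total H3 antibody from another host species in the trial. If both signals are missing from intact worms and return together with more digestion, you've confirmed an access problem. Only score Z2 and Z3 in larvae with positive somatic neighbors, and normalize each to its nearest somatic nucleus, provided the mutation leaves the soma unaffected. Digestion time might itself affect staining, so check that those ratios don't track it across replicates of one strain.

An occasional strain is still intact at 30 minutes. If yours is, or it goes straight from blank to mush, try an independently made line, or freeze-crack all three on poly-L-lysine slides, then fix in methanol and acetone at -20°C for 10 minutes each. That opens the cuticle mechanically, and it's also the better choice for comparing intensities if your ratios do shift with digestion time. Just don't record these two runs as loss of H3K4me2.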